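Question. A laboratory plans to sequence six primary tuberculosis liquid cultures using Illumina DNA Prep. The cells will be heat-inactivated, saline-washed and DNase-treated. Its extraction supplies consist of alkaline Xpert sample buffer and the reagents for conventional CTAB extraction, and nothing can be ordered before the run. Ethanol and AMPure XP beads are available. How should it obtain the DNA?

Model answer. Carry-over of human DNA is the obvious concern, but washing and DNase treatment already address it.

The choice involves rejecting a quick reagent because it damages what the assay needs. Such rejections are sometimes mistaken, provided that enough usable material remains afterwards. Thus alkaline GenoLyse extracts, once precipitated and bead-cleaned, can sequence comparably to CTAB extracts, although tagmentation requires double strands.

Here, however, the alkaline reagent is Xpert buffer. Its extracts fail library preparation after either precipitation or CTAB purification. A high measured yield doesn't rescue them, and a roughly 600 bp mycobacterial PCR reveals the failure. The laboratory should therefore extract the cells directly by conventional CTAB, allow over eight hours, and prepare libraries as usual.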